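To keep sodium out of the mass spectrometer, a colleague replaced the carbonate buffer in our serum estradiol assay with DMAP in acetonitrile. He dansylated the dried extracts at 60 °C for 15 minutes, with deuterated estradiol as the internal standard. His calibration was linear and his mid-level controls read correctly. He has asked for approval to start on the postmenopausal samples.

Those controls cannot reveal lost sensitivity, because the internal standard loses yield along with the analyte. Expect DMAP to cost roughly a third of the dansyl product, and more with pyridine-3-sulfonyl chloride, although it suits the activated aryl fluoride MPDNP-F. Each reagent needs its own choice of base.

He should repeat the reaction with enough quinuclidine in acetonitrile to neutralize the released HCl, which should restore carbonate-level yield. Since support for this is narrow, he should compare absolute areas with carbonate on equal, identically desalted spikes, then establish the quantification limit in serum.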